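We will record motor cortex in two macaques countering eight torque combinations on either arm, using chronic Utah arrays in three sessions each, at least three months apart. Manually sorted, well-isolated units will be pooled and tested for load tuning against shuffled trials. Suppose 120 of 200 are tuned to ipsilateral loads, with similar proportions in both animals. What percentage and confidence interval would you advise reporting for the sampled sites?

A chronic Utah array stays in one place, so the same neuron can appear in more than one session, and pooling would then treat repeat observations as independent. This is a real concern for recordings made on consecutive days, when many units persist.

Here the sessions are at least three months apart. Small movements of the array and changes in the surrounding tissue replace much of the well-isolated population over days to weeks. A few neurons can be held for months, but they should be a small minority of the 200 units.

Such repeats would have little effect on the result. They would shift the percentage systematically only if long-lived units were more or less likely to be tuned than the rest, and even then a small minority would have little leverage. Their main effect would be on precision. With 200 independent units, the standard error of a 60% proportion is about 3.5 percentage points, giving a 95% margin of about 6.8 points. As a rough illustration, if 20 neurons had each been counted twice with identical classifications, the margin would grow to about 7.4 points. That difference would alter no conclusion. Each unit's shuffle test uses its own trials, so it is unaffected by whether the neuron appears in another session.

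Pooling is therefore reasonable, and the similar proportions in the two monkeys show that neither animal is driving the figure. I would report that 60% of well-isolated units at the sampled sites were tuned to ipsilateral loads (120 of 200; 95% Wilson confidence interval, 53% to 67%). Give the counts for each animal alongside it, and state the shuffle-test threshold and the spacing between sessions in the methods.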